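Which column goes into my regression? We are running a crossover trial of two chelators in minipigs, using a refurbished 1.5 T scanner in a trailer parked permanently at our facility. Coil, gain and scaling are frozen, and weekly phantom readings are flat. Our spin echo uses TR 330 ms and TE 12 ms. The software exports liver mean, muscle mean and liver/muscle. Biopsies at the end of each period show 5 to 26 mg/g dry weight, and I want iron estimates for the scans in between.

Pick the liver mean. Regress ln(biopsy iron) on it, with pig as a random effect, then calculate iron = exp(intercept + slope × liver mean).

Liver/muscle looks safer, but your flat phantom readings suggest there is almost nothing for it to correct. It mostly adds muscle noise, particularly with a TR this short and iron below about 34 mg/g. Its small edge appears only around TR 1200 ms.

This has not been widely validated, so compare both columns' errors on held-out pigs, and keep those settings frozen.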